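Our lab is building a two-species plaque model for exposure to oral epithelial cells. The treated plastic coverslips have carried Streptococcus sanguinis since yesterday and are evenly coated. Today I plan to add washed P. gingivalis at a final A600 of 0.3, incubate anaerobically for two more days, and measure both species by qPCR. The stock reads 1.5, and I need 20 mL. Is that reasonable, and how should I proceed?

Add the P. gingivalis at 0.3 as you intended. The stock volume is 0.3 × 20 ÷ 1.5, so combine 4 mL with 16 mL of your pre-reduced coculture medium.

Heavy seeding is a concern when P. gingivalis must build a biofilm alone on bare plastic over several days. Limited observations suggest that dense inocula can fail there, which makes 0.01 the default. Your coverslips already carry a day-old streptococcal biofilm, and 0.3 is a workable density for joining one.

Draw off the spent medium without touching the layer or letting it dry, and run the suspension gently down the side of each well. Keep a few coverslips with streptococci alone as controls. Incubate anaerobically for the two days, then rinse once gently in PBS before sampling or transfer.

Expect P. gingivalis to be a small minority, on the order of a couple of percent, so a low share does not itself signal trouble. Confirm its presence with your species-specific qPCR, remembering that the signal includes dead cells and extracellular DNA.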